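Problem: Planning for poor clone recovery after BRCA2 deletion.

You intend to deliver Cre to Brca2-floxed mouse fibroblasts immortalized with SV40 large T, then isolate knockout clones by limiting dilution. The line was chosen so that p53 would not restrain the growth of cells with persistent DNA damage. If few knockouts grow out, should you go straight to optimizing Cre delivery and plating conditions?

Blaming technique alone would rule out a p53 response without testing for one. Large T mouse fibroblasts stop proliferating after TRF2 deletion and induce p53 targets, probably because strong damage signaling activates p53 despite large T. BRCA2 loss may well do the same. Confirm deletion in the bulk population and, while damage is present, measure Cdkn1a, Mdm2 and Gdf15 by triplicate quantitative PCR against untreated and Cre-only cells. If all three rise, stop treating the line as p53-null and keep this response among the candidate causes of clone loss.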